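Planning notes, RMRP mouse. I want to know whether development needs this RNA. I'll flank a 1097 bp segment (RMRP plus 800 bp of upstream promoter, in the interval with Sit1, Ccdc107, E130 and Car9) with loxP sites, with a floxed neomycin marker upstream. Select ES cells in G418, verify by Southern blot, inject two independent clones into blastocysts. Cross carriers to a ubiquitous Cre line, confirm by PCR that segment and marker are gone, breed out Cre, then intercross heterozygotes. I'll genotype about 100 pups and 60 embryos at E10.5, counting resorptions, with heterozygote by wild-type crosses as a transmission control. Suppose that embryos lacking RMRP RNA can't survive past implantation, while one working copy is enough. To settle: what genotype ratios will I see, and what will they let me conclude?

Cre removes everything between the loxP sites, so this allele loses both the RNA and 800 bp of upstream DNA. In such a crowded interval, that DNA may also control a neighbour, particularly Ccdc107, which starts very close by. Removing neomycin eliminates interference from the marker but doesn't restore those sequences.

Intercrosses should give wild type, heterozygotes and homozygotes at 1:2:0, or roughly 33:67:0 pups and 20:40:0 embryos. Up to about a quarter of implantation sites will be extra resorptions if the nulls trigger decidualisation, with no excess if they die earlier. Control crosses should give 1:1, showing normal transmission.

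That lets me conclude that the deleted segment is needed before E10.5. It won't establish that the RNA is needed, because silencing an essential neighbour could give identical ratios, and both ES clones carry the same deletion.

I'll measure the four neighbours' expression in heterozygotes and, as the decisive test, cross in an RMRP-only transgene at another site. Rescue of homozygotes would pin the lethality on loss of the RNA.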